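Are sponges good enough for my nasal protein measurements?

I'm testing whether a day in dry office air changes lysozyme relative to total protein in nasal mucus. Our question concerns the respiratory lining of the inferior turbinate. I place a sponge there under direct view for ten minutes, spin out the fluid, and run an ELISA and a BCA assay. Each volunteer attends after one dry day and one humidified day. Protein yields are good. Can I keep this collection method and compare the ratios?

Yes, keep your sponges.

Sponge sampling becomes a concern when the target comes from olfactory mucosa, as Bowman's gland proteins do. That tissue is patchy and lies deep in the olfactory cleft, so even a well-placed sponge probably picks up mostly respiratory mucus. For that work, a 1 mL head-down saline lavage is the better default, although the evidence is limited.

You are studying the inferior turbinate, so respiratory mucus is exactly what you want, and your sponge rests directly on the lining of interest. Pooling saline in the cleft would bring in secretions from outside your question.

Use the same side, sponge type, contact time and time of day at both visits. Insert gently, note any visible blood, freeze the fluid promptly, and store it at −80°C. Run a dilution series to make sure both assays are in range, and put each person's two samples on the same plate. Then divide lysozyme concentration by total protein concentration and compare the dry and humidified days with a paired analysis.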